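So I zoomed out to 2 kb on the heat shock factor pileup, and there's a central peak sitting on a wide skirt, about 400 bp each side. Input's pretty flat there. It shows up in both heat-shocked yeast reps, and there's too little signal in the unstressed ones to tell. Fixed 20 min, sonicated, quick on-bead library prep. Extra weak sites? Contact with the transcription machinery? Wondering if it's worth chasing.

I'd suspect the prep first, but it's worth an afternoon's reanalysis.

- If your quick prep uses Tn5, that's the likeliest cause. On-bead tagmentation can favour long fragments and recover flanking pieces, making a skirt despite flat input. Plot the strands separately and look for forward starts right of the motif and reverse starts left of it. Long fragments can widen any prep, so if you have paired reads, replot short and long inserts separately.
- Extra sites are plausible because Hsf1 motifs cluster. See whether the skirt survives at isolated motifs, using a heatmap.
- Machinery contact or nonspecific recovery of highly transcribed DNA should skew towards the gene, so orient by transcription. Only a heat-shocked mock or untagged IP controls for the latter.

If it's symmetric and persists at isolated sites, make a ligation library from eluted DNA, since more Tn5 is unlikely to remove it. Then try 10 minutes of fixation and tighter shearing. I'd chase only a skirt that survives that and exceeds the mock.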